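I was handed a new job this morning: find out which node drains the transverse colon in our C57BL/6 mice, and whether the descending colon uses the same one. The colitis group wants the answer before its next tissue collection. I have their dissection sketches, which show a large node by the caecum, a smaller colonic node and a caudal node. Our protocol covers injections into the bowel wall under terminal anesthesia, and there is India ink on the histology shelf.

What I need is a color that stays in one patch of wall yet also travels down that patch's lymphatic. The histology bottle is tempting, but India ink just sits in the subserosa, as graphite does, and I could wrongly record no drainage. Evans or Chicago blue at 2% would move, but too widely to separate neighboring territories.

So I will order AMI black Chinese calligraphy ink, which stays local and reaches the node in seconds. Containing carbon does not make two inks equivalent. The evidence is only qualitative, with one brand of each, so I will check mine undiluted in the ileum, looking for a tight deposit and a dark vessel and node within a minute.

Then I will expose the nodes, start filming and inject 10 µl with a 29G needle held flat, bevel up. I want a small subserosal pocket and a photograph at one minute. I expect the transverse colon to mark the smaller colonic node and the descending colon the caudal one. If good pockets give nothing, I change ink first.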